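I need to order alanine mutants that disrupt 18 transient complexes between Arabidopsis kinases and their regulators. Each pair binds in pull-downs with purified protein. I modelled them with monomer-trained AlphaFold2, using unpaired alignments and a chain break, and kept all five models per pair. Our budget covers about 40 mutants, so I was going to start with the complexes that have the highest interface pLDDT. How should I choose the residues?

First establish which poses are credible, because a wrong interface wastes every mutant designed from it. For such models, interface energy separates near-native from incorrect poses better than AlphaFold's confidence. Interface pLDDT recognises very accurate models but can miss moderately accurate ones that would serve you well.

1. Relax all 90 models with Rosetta FastRelax so that clashes do not dominate. Constrain backbone and side chains to their starting coordinates, with constraint ramping off.
2. Run InterfaceAnalyzer with REF15 and sort by cross-interface energy, most negative first. Provisionally accept about −16 Rosetta units or lower.
3. Count interface pLDDT above about 84 as extra support, but keep good-energy models with middling confidence.
4. In accepted models, choose side chains that become buried on binding, avoiding each protein's own core. If accepted poses of one pair disagree, pick mutations that distinguish them, since energy is unproven for ranking within a pair.

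Results vary between labs, so check the scores and cutoff on similar complexes of known structure before ordering.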